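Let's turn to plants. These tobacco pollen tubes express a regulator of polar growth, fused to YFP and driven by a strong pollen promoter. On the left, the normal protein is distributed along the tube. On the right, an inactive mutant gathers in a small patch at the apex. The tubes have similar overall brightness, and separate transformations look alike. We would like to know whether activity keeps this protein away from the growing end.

You may think YFP cancels out because it is on both sides of the slide. But many GFP relatives cling weakly to one another, and clinging depends on local concentration. If only the mutant gets crowded at the apex, only the mutant may be trapped. Another transformation simply repeats those conditions.

So make both fusions again with an unrelated monomer such as mCherry. CFP won't do, because it comes from the same parent as YFP. Keep the promoter, linker and tagged end, match expression, and confirm that the new wild-type fusion works. For all four constructs, subtract background from the mean apex and shank intensities, then divide apex by shank. One means no enrichment.

Does the mutant stand out with both tags, beyond the scatter between transformations? Then study its trafficking. If the patch needs YFP, treat it as a probable artifact. We have little evidence on how common this is, the cause is unproven, and red tags can mislead too, so let antibody staining of the untagged mutant decide.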